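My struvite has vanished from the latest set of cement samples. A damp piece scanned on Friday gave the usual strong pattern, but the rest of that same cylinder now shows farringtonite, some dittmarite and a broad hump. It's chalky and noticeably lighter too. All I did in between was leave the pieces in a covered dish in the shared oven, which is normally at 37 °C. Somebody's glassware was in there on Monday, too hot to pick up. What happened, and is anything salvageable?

Someone almost certainly turned the oven up to dry glassware and cooked your samples. Struvite loses water and ammonia from roughly 50 to 60 °C, leaving amorphous magnesium phosphate, hence the hump, chalkiness and weight loss. Damp heat under the cover favours dittmarite, while the farringtonite is unreacted powder that survived.

These pieces are lost for strength, porosity and phase analysis. Soaking may regrow some struvite, but won't restore the original microstructure. I'd do the following:

1. Keep Friday's scan, which is still valid, and check whether any pieces escaped the oven.
2. Ask what temperature was used and for how long, and warn anyone else who had samples inside.
3. Remake the set with the same recipe. If nobody can confirm the overheating, hold one damp offcut at a verified 37 °C and another, covered, at about 100 °C overnight, then scan both.
4. Dry future samples at room temperature after an isopropanol rinse, or scan them damp, since prolonged drying even at 37 °C can degrade struvite.

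For curing, use a dedicated incubator or water bath if you can. Otherwise, label the oven dial and leave a min/max thermometer beside your dish.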